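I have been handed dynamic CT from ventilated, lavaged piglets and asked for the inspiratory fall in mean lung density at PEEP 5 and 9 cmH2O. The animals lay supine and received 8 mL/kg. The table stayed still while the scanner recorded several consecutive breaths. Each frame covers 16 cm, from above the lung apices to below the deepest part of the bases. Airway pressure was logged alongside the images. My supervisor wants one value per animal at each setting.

I should segment the entire lung in each frame and subtract the expiratory mean from the inspiratory mean, with no displacement correction.

I would be more cautious with a single thin slice between heart and diaphragm. There, pig lung tends to get denser towards the hila, by something like 3 HU/mm, and inspiration draws that denser tissue into view, masking some of the fall. Reports differ between labs, so in that case I would measure the local gradient and displacement myself.

These frames, however, run from above the apices to below the bases. Tissue that leaves one slice enters another that I am also counting. Both means describe the same lung, so nothing is being swapped in or out.

My steps will be these.

1. I will use the pressure trace to pick end-expiratory and end-inspiratory frames for each complete breath, and look through them for blurring or reconstruction faults.
2. I will outline both lungs afresh in each chosen frame. Collapsed dorsal lung must stay inside the outline, which needs a visual check because a simple threshold can discard it.
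3. I will leave out large vessels and bronchi by the same rule at both phases, since small inclusions can shift the mean.
4. I will average over all lung voxels, so that small apical slices do not count as much as large basal ones.
5. I will calculate change = inspiratory mean HU − expiratory mean HU, then average across breaths for each piglet and PEEP.

Most of my effort belongs in the outlines, as losing atelectatic tissue in expiration would distort the answer. I can then report the result as the whole-lung density change during ongoing ventilation, together with its breath-to-breath spread.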